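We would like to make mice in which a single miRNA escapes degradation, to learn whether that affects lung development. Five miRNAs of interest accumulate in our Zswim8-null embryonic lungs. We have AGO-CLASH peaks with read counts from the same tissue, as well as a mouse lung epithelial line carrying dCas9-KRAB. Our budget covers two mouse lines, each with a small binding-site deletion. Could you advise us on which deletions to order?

Your mice will be informative only if the deleted sites really trigger degradation. Choosing the biggest peaks could waste both lines, because counts reflect expression, binding and ligation efficiency. Use chimeras to establish binding, without a high threshold, and choose by the 3′ pairing that usually drives degradation.

1. Lengthen each peak by about 10 nucleotides upstream and predict its duplex.
2. Insist on a perfect 6mer, 7mer-A1, 7mer-m8 or 8mer seed match in either UTR or a noncoding RNA, even a mostly nuclear one.
3. Reject duplexes with over seven successive mismatches after the seed, or without six successive pairs in the miRNA's last 13 nucleotides.
4. Keep sites only if both the seed match and the 3′-pairing segment have positive vertebrate phyloP scores.
5. Use RNAhybrid to calculate minimum free energy against the miRNA's 3′ region alone, and list the most negative first. This sets your priorities.
6. Confirm that known triggers rank near the top. The check is partly circular, since they inspired the filters, but it matters because outcomes across labs are mixed.
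7. Pick about three candidates per miRNA. Verify that your line expresses them and degrades the miRNA through ZSWIM8.
8. Silence each by CRISPR interference. Two guides must raise the miRNA without raising its passenger strand.
9. Delete each hit's endogenous site in cells, and be prepared to lose about half.
10. Compare each deletion with and without ZSWIM8. A further rise on ZSWIM8 loss suggests another trigger, so combine deletions. A minor trigger may emerge only once the dominant one is gone.

Order mice for validated deletions, preferably those where ZSWIM8 loss adds nothing further. Expect most candidates to fail. If all do, consider redundancy, incomplete knockdown and differences between your line and embryonic lung. Then loosen the filters, which miss unconserved triggers and those with little 3′ pairing.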